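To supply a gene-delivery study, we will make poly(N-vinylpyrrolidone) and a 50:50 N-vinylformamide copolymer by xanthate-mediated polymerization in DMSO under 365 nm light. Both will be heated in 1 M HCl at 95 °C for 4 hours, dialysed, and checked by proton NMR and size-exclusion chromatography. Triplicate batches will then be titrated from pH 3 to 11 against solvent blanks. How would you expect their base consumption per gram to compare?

I start by counting titratable groups. Intact pyrrolidone units have none between pH 3 and 11, whereas cleaved formamides become primary ammonium groups. Assuming a 50:50 molar composition and complete hydrolysis, I get one amine per 191 g of hydrochloride salt, or about 5.2 mmol/g.

Could the acid also open the lactams and make the homopolymer titrate? Five-membered, N-substituted lactams on a crowded backbone are far more resistant than formamides. Even 1% opening would add only roughly 0.1 to 0.2 mmol/g, and rivalling the copolymer would require tens of percent. I find that implausible after four hours in 1 M acid. Xanthate-derived end groups would contribute little as well.

I would expect some shortfall in the copolymer, because accumulating positive charge slows hydrolysis, neighbouring units can form amidines, and some ammonium groups titrate outside this window. These effects reduce the total without closing the gap, and NMR will help gauge conversion.

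I therefore expect poly(N-vinylpyrrolidone) to track the solvent blank closely, while the copolymer consumes roughly 3 to 5 mmol of base per gram of dry salt. Its buffering should spread over a broad pH range because neighbouring charges influence each other's dissociation.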